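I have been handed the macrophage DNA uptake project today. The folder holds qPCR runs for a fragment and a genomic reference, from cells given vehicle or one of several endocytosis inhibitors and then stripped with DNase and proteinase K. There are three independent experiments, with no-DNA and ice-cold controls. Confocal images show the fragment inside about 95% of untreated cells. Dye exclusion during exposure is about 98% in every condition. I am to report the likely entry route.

My first question is whether the bulk ratios reflect uptake. They can mislead when only a tiny minority of cells takes up DNA, because a drug that makes the rest slightly leaky can add more signal than it removes. That addition is roughly kd/f, with f the competent fraction, d the newly leaky fraction, and k the relative DNA load of a leaky cell.

Here f is about 0.95. There is no large pool of otherwise empty cells to swamp the measurement, and the drugs have not changed dye exclusion. I can read the ratios in the usual way.

First, I will check amplification efficiencies, melt curves and agreement among technical replicates, and make sure the no-DNA samples are clean. The ice-cold samples will show how much surface material survives stripping.

Second, I will subtract the reference Ct from the fragment Ct for each sample, and then subtract the corresponding vehicle value from the same experiment. Provided both assays are close to full efficiency, relative uptake is 2 raised to the negative of that difference.

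Third, I will average on the Ct scale and calculate intervals with the independent experiment as the unit. With only three experiments, I should plot every point.

Fourth, I will group the drugs by their target pathway. A ratio of 0.3 would simply mean that about 70% of uptake was blocked, while a ratio near one would mean no detectable effect at that dose.

Finally, I will look for agreement between drugs that act on the same route by different mechanisms, since none is perfectly specific. Where they lower uptake consistently, I will report that route as likely, and where they disagree, I will leave it open. The files already contain what I need, so I can start the analysis this afternoon.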